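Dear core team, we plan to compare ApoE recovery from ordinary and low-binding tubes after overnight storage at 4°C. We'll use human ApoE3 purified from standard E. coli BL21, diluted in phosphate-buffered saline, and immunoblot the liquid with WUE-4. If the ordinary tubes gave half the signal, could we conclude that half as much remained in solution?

Yes, given replicates and a linear response. You are inferring quantity from a single antibody site, which can mislead when something covers that site more in one sample than in another. The covered protein is present but goes uncounted.

With WUE-4, the known difficulty is that sialylated ApoE blots weakly even after SDS-PAGE, possibly because the sugars obstruct binding. Medium and lysate from liver cells can differ in sialylation, as can treated and untreated cultures, so those comparisons need neuraminidase and mock digests.

That bias requires sialic acid on the protein. Your bacteria don't add it, and neither will a night in saline. Send equal volumes from replicate tubes directly in sample buffer. We'll run them beside a dilution series of your stock and report recovery by ordinary densitometry.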